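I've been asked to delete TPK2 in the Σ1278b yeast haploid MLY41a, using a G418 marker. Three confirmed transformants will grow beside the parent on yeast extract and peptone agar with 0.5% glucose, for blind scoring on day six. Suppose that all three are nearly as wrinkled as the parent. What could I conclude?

I'm letting one long-kept stock stand for normal yeast. Such stocks can harbour quiet defects that show only when a second function is removed, and the new mutation then gets all the credit.

For that to happen, though, the defect must be in the cells I transform. The known one in this lineage is a premature stop in RIM15, which barely alters colonies alone but makes a TPK2 or MGA1 deletion remove much of their structure. It belongs to MLY40α. My parent is its partner, MLY41a, whose RIM15 is intact. The slight, separate tendency of MATα colonies to be plainer doesn't enter either, since everything here is MATa.

I'll make the ordinary comparison of knockout with parent and take it at face value. That result would mean that losing TPK2 alone has little effect on colony structure in this strain on this medium.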